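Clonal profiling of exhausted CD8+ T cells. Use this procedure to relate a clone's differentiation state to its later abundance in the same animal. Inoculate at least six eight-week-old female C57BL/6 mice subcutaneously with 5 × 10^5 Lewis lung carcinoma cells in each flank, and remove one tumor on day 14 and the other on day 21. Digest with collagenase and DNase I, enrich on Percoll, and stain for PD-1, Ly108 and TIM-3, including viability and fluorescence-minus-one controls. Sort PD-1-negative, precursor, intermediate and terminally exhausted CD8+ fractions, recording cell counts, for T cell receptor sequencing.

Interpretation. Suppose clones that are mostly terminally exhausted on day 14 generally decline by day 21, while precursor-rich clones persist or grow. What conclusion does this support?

Receptor sequences identify the same clones in both tumors, linking early state to later abundance. Two tumors increase antigen burden and could shift exhaustion overall. However, the clones being compared share one host and the same burden, and each clone's state is measured directly, so a general shift would not explain their opposite fates. The pattern fits the capacity of Ly108-positive precursors to self-renew and the limited persistence of TIM-3-positive terminal cells.

The result supports the conclusion that differentiation state predicts clonal fate in this model. Clones that retain precursors are sustained or expand, whereas predominantly terminally exhausted clones tend to contract over the following week.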